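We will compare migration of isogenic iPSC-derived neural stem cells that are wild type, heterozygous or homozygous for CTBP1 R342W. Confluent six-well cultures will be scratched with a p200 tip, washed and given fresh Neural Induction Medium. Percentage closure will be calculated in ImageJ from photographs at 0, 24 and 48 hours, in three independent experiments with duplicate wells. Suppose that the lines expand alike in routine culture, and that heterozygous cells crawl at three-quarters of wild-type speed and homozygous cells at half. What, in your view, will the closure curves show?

The curves should separate by gene dose, with wild type closing fastest, heterozygous cells next and homozygous cells slowest. While the gaps remain open, closure should be roughly proportional to crawling speed. For illustration, if wild type closes 40% by 24 hours, the heterozygote should close about 30% and the homozygote about 20%, given similar starting widths.

Neural stem cells do divide over 48 hours, so it is fair to ask whether growth could be mistaken for migration. That would require the lines to proliferate at substantially different rates, but they expand alike, and all start confluent in the same medium. Division should therefore add a similar amount to each curve. It may bring the ratios a little closer together, but it would neither create this ranking nor erase a twofold difference in speed.

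If wild type finishes closing before 48 hours, its curve will flatten and the mutants will appear to catch up, making 24 hours the clearer comparison. The graded delay can reasonably be read as impaired migration caused by R342W.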